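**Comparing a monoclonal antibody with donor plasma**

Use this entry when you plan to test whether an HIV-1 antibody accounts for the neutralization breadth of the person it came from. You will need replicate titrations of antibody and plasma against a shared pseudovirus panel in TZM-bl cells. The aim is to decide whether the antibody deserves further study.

1. Include an irrelevant antibody and weak neutralizers, because small effects must be distinguished from background.

2. Examine the curves for plasma-sensitive viruses without an IC50, because real inhibition can plateau below 50% and be scored as resistance. Test higher doses if inhibition is still rising, and lower doses if it is flat above the irrelevant control. Accept resistance if it matches that control.

3. **When curves rise to plateaus of 20% to 50%, clearly above background, score every virus at absolute IC20.** Use the concentration giving 20% inhibition, regardless of plateau height. IC50 can miss more than half of such an antibody's breadth.

4. Distrust calls where the irrelevant antibody reaches 20%, and check that weak neutralizers remain narrow. This guards against counting noise.

5. Compare calls with plasma positives (ID50 beyond 1:100) and calculate Spearman's correlation. Tracking gives a strong negative value, since low IC20s accompany high titres.

6. Record maximum inhibition, IC50 and IC80 so that readers can see how much infection remains.

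7. Keep an antibody that tracks plasma. A shared specificity is likely but unproven, so carry on mapping other sites.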